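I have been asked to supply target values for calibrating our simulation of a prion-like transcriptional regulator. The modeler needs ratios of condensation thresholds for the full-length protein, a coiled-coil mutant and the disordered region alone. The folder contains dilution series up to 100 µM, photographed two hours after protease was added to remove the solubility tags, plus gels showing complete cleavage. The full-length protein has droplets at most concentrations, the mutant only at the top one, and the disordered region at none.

Before dividing anything, I need to consider when those photographs were taken. Constructs with weak interactions can look clear for 10 to 12 hours after cleavage and then condense, probably because nucleation is slow. Both weak variants could have thresholds among the wells that looked empty. Ratios from these images could make the simulation treat a delay as weaker attraction. Even "above 100 µM" is unsupported, and a monomeric size-exclusion peak would not help, since protein can stay monodisperse during the wait.

For now, I will tell the modeler that the ratios are undetermined. If the samples have stayed sealed, I can reimage them. Otherwise, I will do the following.

1. I will concentrate the weak variants with their tags on and extend their series to at least 300 µM if possible.
2. I will add protease, seal the chambers immediately and keep them at one temperature. Evaporation overnight would otherwise raise the concentrations. Separate aliquots will confirm cleavage.
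3. Most importantly, I will score all three constructs at the same time, at least 12 hours in, with the slowest setting the schedule.
4. I will image again at 24 hours and wait longer if the lowest positive concentration is still dropping. I will also check that the objects are round droplets rather than fibrils or aggregates.
5. I will bracket each threshold between the highest clear and lowest positive concentrations, recording time, temperature and buffer.

Each ratio then runs from the variant's lower limit divided by the full-length upper limit to the variant's upper limit divided by the full-length lower limit.

Twelve hours is a starting point drawn from one construct family and does not guarantee equilibrium. I will label the values apparent unless supernatant concentrations prove stable over time and independent of total protein.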